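Gradient purification followed by nuclease digestion is meant to reveal which RNA a virus shell encloses. Yet some cellular RNA reaches the same band and survives digestion without any shells, possibly protected by cellular complexes, so packaging is overestimated. A method that gathers an object together with its surroundings exaggerates what the object holds.

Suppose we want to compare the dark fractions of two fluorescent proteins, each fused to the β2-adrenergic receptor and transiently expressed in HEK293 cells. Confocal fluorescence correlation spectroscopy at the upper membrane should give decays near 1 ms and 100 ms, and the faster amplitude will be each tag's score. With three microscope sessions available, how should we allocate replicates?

Replication helps only if the score belongs to the tags in the plasma membrane. Like the gradient band, the focus holds more than its target, extending about 2 µm across a 10 nm membrane. The counterpart of unpackaged RNA is receptor on intracellular membranes, which happens to diffuse through in about 1 ms. No free fluorophore is needed. Both dark fractions will be inflated, and a tag that leaves more receptor inside may seem to blink more, however many cells are averaged.

Virologists can measure their background in shell-free preparations, but untransfected cells lack both receptor pools, so a different control is needed. Spend the first session recording a few cells per construct at the normal and doubled pinhole diameters. Diffusion times should lengthen, while photophysical times should hardly move. Fit the sum of slow 2D and fast 3D diffusion, multiplied by a photophysics term starting at 5–10 µs. Score the tags only on decays that are independent of volume, and use the scatter in that score to set cell numbers for the other two sessions, running both constructs in each.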